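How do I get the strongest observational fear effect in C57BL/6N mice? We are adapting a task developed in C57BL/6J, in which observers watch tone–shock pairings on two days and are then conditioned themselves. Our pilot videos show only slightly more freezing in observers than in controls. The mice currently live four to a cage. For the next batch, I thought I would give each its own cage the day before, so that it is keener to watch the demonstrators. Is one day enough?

I would leave them in their fours. Brief isolation is used to increase social motivation, but greater interest in another mouse does not guarantee better learning. C57BL/6J observers kept alone from the day before observation go on to freeze less, mainly when they receive their own pairings. Nobody knows why.

Keep cage membership fixed for two to four weeks, house demonstrators elsewhere, and put observers back with their companions between the two days. After the second viewing, limit the solitary wait to about 15 minutes before giving five tones and five pairings. Also keep waiting mice out of the room, since overheard distress calls can teach your controls and shrink the difference.

The evidence is limited even in 6J, and it may not transfer to 6N. BALB/cJ mice, for example, show little socially acquired freezing however they are housed. To find out for your substrain, run grouped and isolated mice with either shocked or tone-only demonstrators. Within each housing condition, subtract control freezing from observer freezing on trials 7–10, and test whether those two differences differ.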